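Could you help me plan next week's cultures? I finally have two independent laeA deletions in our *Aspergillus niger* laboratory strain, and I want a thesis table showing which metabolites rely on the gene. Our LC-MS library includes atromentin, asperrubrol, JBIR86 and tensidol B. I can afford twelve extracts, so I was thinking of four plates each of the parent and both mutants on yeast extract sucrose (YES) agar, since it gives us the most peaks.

Keep your twelve plates, but make them Czapek yeast autolysate (CYA) agar. Three of your library compounds, atromentin, asperrubrol and JBIR86, need LaeA on CYA and escape that requirement on YES. Your table could list all three as unaffected simply because of the agar. Switching should cost you only a couple of detectable compounds.

Grow the plates for a week at 25 °C in the dark. Take three plugs from each, extract with ethyl acetate, dichloromethane and methanol, evaporate, and take up the residue in methanol. Compare each mutant's peak areas with the parent's, watching for gains as well as losses, and accept changes that both deletions share.

Check the pH too. These mutants acidify poorly, and repeating the comparison at controlled pH would show whether that explains a change.

Title the table "LaeA dependence on CYA", and mark anything that none of the strains makes as untested. The medium effect is known from just one lineage, so when funds allow, run YES alongside CYA to see whether it holds in yours.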